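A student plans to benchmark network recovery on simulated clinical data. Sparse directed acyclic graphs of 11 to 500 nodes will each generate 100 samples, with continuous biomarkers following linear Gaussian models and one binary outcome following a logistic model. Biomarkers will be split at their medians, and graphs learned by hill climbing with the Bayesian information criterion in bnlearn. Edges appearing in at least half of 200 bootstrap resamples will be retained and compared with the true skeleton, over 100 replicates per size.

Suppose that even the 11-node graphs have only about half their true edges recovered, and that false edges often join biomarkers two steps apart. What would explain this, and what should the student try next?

I look first at the median split, which seems like mere formatting but changes the dependencies being recovered. For Gaussian variables, it turns a correlation r into (2/π) arcsin(r), so 0.5 becomes 0.33 and 0.3 becomes 0.19. With 100 samples, BIC needs a correlation of roughly 0.21 to admit an isolated edge, which now requires an original correlation near 0.33. Each extra binary parent also doubles a node's parameters. Depending on the simulated coefficients, that could readily lose half the edges.

The split also breaks conditional independence. In a chain from A through B to C, knowing B exactly makes A uninformative about C. Knowing only that B is high leaves variation that A still predicts, so a shortcut from A to C can improve the score. With adjacent correlations of 0.7, I estimate a residual correlation of roughly 0.1. That is modest at this sample size, but sampling noise will sometimes carry it over the threshold, particularly with strong links or when a true edge has been missed. More samples would make these shortcuts more frequent.

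Could the search or bootstrap be responsible instead? Hill climbing can misorient edges and add shortcuts to compensate, and the 50% cutoff drops marginal edges. Both may contribute, but search failure is unlikely to dominate in sparse 11-node graphs. Bootstrapping cannot remove a dependence built into every resample.

My leading explanation is therefore dichotomisation, compounded by the small sample. The student should rerun the same datasets with continuous biomarkers and Gaussian BIC (bic-g), initially comparing only the biomarker network. The outcome needs a custom logistic score or separate logistic regression, because bnlearn's conditional Gaussian networks forbid continuous parents of discrete nodes. I expect better recall and fewer shortcuts, though weak edges will still be missed. Repeating both versions with several thousand samples should confirm the cause, as shortcuts should persist or multiply mainly in the split data.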